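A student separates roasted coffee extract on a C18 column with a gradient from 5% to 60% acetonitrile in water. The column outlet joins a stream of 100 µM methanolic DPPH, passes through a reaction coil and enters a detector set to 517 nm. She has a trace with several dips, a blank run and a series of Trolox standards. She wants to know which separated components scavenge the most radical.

Each dip arises when an eluting antioxidant reduces DPPH in the coil. By Beer's law, ΔA = εlΔc, so at constant flow the dip area is proportional to the radical consumed. Millimolar DPPH becomes necessary when the radical itself travels through a column under a water-rich gradient and is partly reduced on the way. Here it joins after the column, so that loss does not enter the equation. Keep 100 µM, subtract the blank trace, integrate the dips and rank them as Trolox equivalents within the calibrated range.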